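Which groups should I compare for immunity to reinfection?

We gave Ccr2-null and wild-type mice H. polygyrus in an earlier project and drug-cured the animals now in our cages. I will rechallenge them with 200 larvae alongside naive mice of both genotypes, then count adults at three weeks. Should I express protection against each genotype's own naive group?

You may have no naive knockouts left. Without CCR2, unprotected mice can die with intestinal haemorrhage when larvae emerge at days 7–9. Evidence is limited, so pilot a few under agreed humane endpoints. If losses occur, collect that group and comparators on days 5–6, which measures establishment only. At three weeks, compare the two previously infected groups directly, with naive wild types confirming infectivity. Report survival, and never score missing mice as zero. Check the earlier project's losses too, since your cured knockouts may be selected survivors.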